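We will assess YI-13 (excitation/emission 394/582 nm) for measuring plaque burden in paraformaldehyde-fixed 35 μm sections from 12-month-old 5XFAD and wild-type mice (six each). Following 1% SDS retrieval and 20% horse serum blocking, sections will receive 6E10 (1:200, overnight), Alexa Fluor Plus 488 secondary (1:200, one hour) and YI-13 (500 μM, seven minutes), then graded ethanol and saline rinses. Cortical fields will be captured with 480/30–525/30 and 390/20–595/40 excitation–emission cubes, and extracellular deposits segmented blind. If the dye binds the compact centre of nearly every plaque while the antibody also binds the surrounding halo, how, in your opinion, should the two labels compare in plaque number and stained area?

A false agreement between the labels could coexist with perfectly blank wild-type sections, because those sections contain no plaques in which one stain could masquerade as the other. The step to examine is therefore channel separation. For antibody signal to pass as YI-13, Alexa 488 would have to be excited at about 380 to 400 nm, where it absorbs weakly, and detected at about 575 to 615 nm, in its emission tail. Multiplying those two inefficiencies gives leakage of roughly a percent or less of its proper signal. Conversely, YI-13 is excited poorly at 480 nm and emits mainly beyond the 525 nm window. Energy transfer is also unfavourable, because neither label's emission overlaps the other's absorption much. Leakage would have to rival real core staining to create false plaques, which is unlikely with these cubes. A single-stained 5XFAD section for each label would confirm this.

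A second possibility is that processing removes dye binding, either through SDS disturbing the fibrils or ethanol extracting the dye. Fixed, compact amyloid is resistant to such treatment, however, and brief ethanol differentiation ordinarily clears background while leaving cores stained. Whole cores would have to fall below threshold to change the count, and that should affect mainly the smallest.

Finally, 6E10 also recognises human APP and its amyloid-containing fragments in transgenic neurons, a signal absent from wild types. Segmenting only extracellular deposits removes most of it, leaving some plaque-associated neurites that modestly enlarge the halo.

The two labels should thus give similar plaque numbers, with YI-13 perhaps slightly lower where a section grazes only a halo, while 6E10 gives a clearly larger stained area. As a rough illustration, a core half the plaque's diameter covers a quarter of its area. YI-13 should appear as centres nested within antibody-positive deposits, with wild types essentially negative, making it a good measure of plaque number and compact-core burden that reads below total amyloid area.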